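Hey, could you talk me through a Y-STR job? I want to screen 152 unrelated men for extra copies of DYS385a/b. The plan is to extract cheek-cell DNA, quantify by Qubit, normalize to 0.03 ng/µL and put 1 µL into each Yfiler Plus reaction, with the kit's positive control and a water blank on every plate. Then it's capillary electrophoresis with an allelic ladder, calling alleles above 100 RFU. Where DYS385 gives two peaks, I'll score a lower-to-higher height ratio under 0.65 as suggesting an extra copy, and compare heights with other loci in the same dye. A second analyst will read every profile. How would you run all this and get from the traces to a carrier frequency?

I'll start with what reaches the reaction. One microlitre at 0.03 ng/µL is 30 pg, and at about 6.6 pg per cell, that's only four or five Y chromosomes. Qubit's dye also counts oral bacterial DNA, and tube walls can adsorb very dilute DNA, so the real number may be lower.

The pipette then samples DYS385a and b essentially independently, because they lie tens of kilobases apart. Drawing three of one and six of the other is unremarkable, yet gives the 0.5 ratio I'd expect from a duplication. From Poisson sampling, I'd roughly estimate that 40 to 50% of normal two-peak men would fall below 0.65, with some dropout too. Other loci would fluctuate similarly. A positive control at normal input would pass, and a second analyst would read the same misleading peaks.

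Could the chemistry favour one allele? Both share primers and dye, so the channel affects them alike. Shorter alleles amplify somewhat better and stutter can inflate a neighbouring peak, but that is unlikely to produce a 35% deficit except perhaps with widely spaced alleles or degraded DNA.

As written, I'd expect the screen to greatly overcount carriers. I'd quantify with a male-specific qPCR and use about 1 ng, or roughly 150 Y copies, keeping the controls, ladder and second reader. I'd check the 100 RFU and 0.65 thresholds on known normal samples at that input, then flag reproducible 2:1 ratios and extra peaks above stutter. Same-dye comparisons would help find gains hidden in single peaks or balanced pairs. After confirming candidates by droplet digital PCR against a single-copy Y target, I'd divide confirmed carriers by men successfully typed and give an exact binomial interval. Zero in 152, for example, would mean a 95% upper limit of roughly 2%.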